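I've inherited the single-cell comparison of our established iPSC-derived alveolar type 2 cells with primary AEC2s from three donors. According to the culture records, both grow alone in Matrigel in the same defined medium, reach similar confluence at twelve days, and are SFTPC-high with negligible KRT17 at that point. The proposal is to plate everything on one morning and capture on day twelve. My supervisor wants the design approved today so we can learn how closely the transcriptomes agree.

Is identical treatment fair to both? It causes trouble when primary cells need MRC5 feeders, because sharing those feeders makes iPSC-derived cells lose SFTPC and pushes some toward a KRT17-positive transitional state. Our cultures contain no fibroblasts, and the records show that both keep their identity in this medium. They also reach confluence together, so separate start dates would gain nothing.

I'll approve the proposal as written. We'll plate together, feed identically, capture live cells on day twelve, and correlate the samples across variable genes.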